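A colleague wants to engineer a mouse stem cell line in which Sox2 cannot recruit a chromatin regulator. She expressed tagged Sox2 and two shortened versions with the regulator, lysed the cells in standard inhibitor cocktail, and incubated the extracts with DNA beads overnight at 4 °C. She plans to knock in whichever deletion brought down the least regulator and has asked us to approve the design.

Bands like these arise after hours in an extract that can still destroy proteins, so they reflect survival as well as binding. Standard cocktails leave the proteasome largely active, and a shortened protein may be degraded selectively even in the cold. Her rule could therefore select an unstable protein that binds perfectly well.

Before editing cells, she should repeat the experiment with the cocktail plus 20 µg/mL fresh MG-132 in all lysates and buffers, alongside a DMSO set. She should blot the complete bead suspension when binding begins and ends. The end-to-start ratio should approach one for each bait and the regulator. Otherwise, she needs a shorter incubation or different inhibitors. Support for this treatment is limited to one Oct4 truncation, which makes the check essential for Sox2.

The DNA must also carry a site arrangement that permits recruitment. Because each construct may alter regulator expression, she should score bound regulator over its own input, minus that ratio without bait, at comparable bait recovery. Approval should wait for those scores.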